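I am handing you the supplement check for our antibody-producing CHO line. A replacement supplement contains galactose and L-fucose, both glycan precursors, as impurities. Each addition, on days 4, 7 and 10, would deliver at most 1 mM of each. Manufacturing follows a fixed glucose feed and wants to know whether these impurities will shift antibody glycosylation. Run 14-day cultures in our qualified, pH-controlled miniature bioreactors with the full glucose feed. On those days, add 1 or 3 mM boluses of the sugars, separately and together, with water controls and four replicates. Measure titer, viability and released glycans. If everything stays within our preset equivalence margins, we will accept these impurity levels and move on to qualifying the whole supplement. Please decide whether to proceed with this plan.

The question is whether a passing result in this model would justify accepting the impurities in manufacturing. A sugar spike is informative when dose, timing and metabolic background resemble the real exposure, so each needs comparing with the process.

Glucose is the likeliest source of a mismatch. Cells use galactose differently when glucose runs low, so a test with another feeding regime could misjudge its effect. Here the cultures receive the full glucose feed, and manufacturing follows a fixed feed, so that objection falls away. Drifting pH could also alter galactosylation and obscure a response, but the reactors are qualified and pH-controlled.

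Boluses could misrepresent a continuous exposure. However, the supplement itself arrives on days 4, 7 and 10, so the test reproduces both the peaks and any accumulation. The 1 mM arms match the worst case, and the 3 mM arms give a threefold margin. An interaction between the sugars is covered by adding them together.

Antibody made before the first addition could dilute a glycan shift, but the same dilution occurs in the manufactured harvest, which is the material of interest. Released glycans lose information about attachment sites, yet they directly report galactosylation and core fucosylation, the attributes these precursors would most plausibly move. From general knowledge of CHO cells, galactose may raise galactosylation modestly, while fucosylation is usually already high. A pass is therefore plausible without being assured, and the experiment is worth running.

Four replicates could miss a tiny change, but the decision concerns preset equivalence margins, and glycan measurements in controlled reactors are usually precise enough for that purpose. Other ingredients in the replacement could modify the response, but they belong to the qualification of the whole supplement, which already follows.

None of these objections exposes a gap between the test and its intended claim, and confidence in the design is high. The study should proceed as written, with the impurity levels accepted and supplement qualification begun if the results stay within the margins.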